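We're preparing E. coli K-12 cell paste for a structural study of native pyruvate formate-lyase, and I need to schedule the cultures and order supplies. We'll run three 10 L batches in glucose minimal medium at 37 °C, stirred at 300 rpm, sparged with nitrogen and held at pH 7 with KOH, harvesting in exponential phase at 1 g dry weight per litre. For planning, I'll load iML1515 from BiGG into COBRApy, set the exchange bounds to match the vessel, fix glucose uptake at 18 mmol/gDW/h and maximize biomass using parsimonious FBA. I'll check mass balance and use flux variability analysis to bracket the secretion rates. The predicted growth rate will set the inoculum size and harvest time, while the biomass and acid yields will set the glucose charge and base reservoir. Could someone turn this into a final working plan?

Matching the exchange bounds changes what the cells can consume, but does anything else still describe the conditions the model was built for? The two ATP maintenance parameters do, since they were fitted to aerobic growth. Your checks would pass whether or not they transfer. What happens without oxygen had to be learned by growing cells: maintenance tends to sit near 20 mmol/gDW/h and change little with growth rate. Keeping the defaults is likely to predict growth that is too slow and too much acid per gram, so the cultures could pass harvest density hours early.

Replace both terms, starting near zero for the growth-associated cost and 20 for the constant cost, and vary them to bracket the outcome. Findings elsewhere are mixed, so test the forecast in a one-litre pilot under the same conditions. Use its doubling time to set the inoculum and harvest window, and its glucose and KOH consumption to size the supplies with a reserve. Collect at a measured 1 g/L, excluding air through freezing.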